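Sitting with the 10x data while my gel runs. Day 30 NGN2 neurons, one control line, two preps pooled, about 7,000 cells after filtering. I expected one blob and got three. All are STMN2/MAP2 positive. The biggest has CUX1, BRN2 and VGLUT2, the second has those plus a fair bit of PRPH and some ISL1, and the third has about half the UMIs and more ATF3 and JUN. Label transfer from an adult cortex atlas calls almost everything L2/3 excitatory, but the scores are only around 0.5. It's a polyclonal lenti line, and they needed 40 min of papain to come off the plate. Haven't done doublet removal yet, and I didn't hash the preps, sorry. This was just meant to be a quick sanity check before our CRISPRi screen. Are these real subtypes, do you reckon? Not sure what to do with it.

Partly. The PRPH/ISL1 cluster is probably real, since NGN2 commonly produces peripheral-like neurons, while the third looks like dissociation stress. The L2/3 calls mean little because a cortex-only reference forces cortical labels, and CUX1 and BRN2 aren't cortex-specific.

1. Remove doublets, check mitochondrial fractions, and recluster without stress genes. Cluster three will probably merge or fail QC.
2. Check FOXG1, POU4F1, PHOX2B and HOX genes, and remap to a developmental reference including peripheral neurons.
3. Stain undissociated wells from two separate preps for PRPH, ISL1 and ATF3. This exposes prep differences, and absent ATF3 implicates handling, so try shorter papain with DNase.

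For a general survival screen, I'd go ahead. If cortical identity matters, first pilot six days of BMP, MEK and WNT inhibition before doxycycline. Use Neurobasal/B27 without vitamin A for the first week after replating, since Neurobasal Plus/B27 Plus can posteriorise young neurons. A safe-harbour NGN2 clone is the fallback for uneven dosage.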